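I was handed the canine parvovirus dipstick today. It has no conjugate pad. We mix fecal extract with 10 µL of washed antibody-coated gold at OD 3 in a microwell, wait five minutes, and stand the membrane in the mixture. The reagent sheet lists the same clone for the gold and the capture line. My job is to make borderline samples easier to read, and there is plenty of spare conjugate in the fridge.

Adding more is tempting, but the detector gets five minutes to occupy the very epitopes my line needs. Heavier coating or extra gold could reduce capture, despite washing and a repetitive capsid.

I'll cross 0.5, 1, 1.5 and 2 times the minimum salt-stabilizing loading with OD 0.5, 1, 2, 4, 6 and 8, keeping 10 µL throughout. Using duplicate weak fecal positives and blanks, I'll pick the strongest stable combination with clean blanks. Other labs' results conflict, favoring anything from OD 0.5 to 4–6, so I must check both directions myself.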